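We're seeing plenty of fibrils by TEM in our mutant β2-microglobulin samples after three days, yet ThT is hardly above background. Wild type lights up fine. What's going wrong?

Quite possibly nothing is going wrong. My best bet is that the mutant forms a fibril structure that binds ThT poorly or makes it fluoresce weakly. Polymorphs can differ greatly in brightness, and the curly, worm-like fibrils of β2-microglobulin are much dimmer than the long, straight ones, so compare width, twist and curvature in your existing images.

The next possibility is that little of the mutant has converted, since a few percent of the protein can cover a grid. To tell these apart, spin both endpoint samples at about 100,000 g for 30 minutes and run equivalent amounts of total, supernatant and pellet on SDS-PAGE. A benchtop spin can leave short fibrils behind.

If most of the mutant stays soluble, incubate longer or add about 5% sonicated mutant fibrils as seeds. If most pellets, resuspend both pellets to the same protein concentration, around 5 µM, and read them in fresh 20 µM ThT with excitation at 440 nm and emission at 485 nm. If you grow them in acid, which weakens ThT binding, also try pH 7.5 to 8.5, reading immediately because acid-grown fibrils can dissolve there. A mutant that stays dim at equal mass is simply a poor ThT responder.

Less likely, the fibrils are clumping or sticking to the tube and escaping measurement. In that case, thorough mixing and brief sonication should restore some signal.

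If the fibrils really are dim, follow the kinetics by loss of soluble protein, or try another dye such as pFTAA or X-34. Confirm that they are amyloid by FTIR or fibre diffraction, and avoid using ThT intensity to compare yields between the two proteins.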